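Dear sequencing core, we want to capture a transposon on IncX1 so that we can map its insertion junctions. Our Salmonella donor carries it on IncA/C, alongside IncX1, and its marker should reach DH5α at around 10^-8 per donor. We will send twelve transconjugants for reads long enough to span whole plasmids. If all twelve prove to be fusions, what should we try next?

Misassembly would be an unlikely explanation, since single reads will span the molecules.

We would look at the fact that all your samples are rare survivors recovered in the same background. That background can shape which rearrangements turn up, so deeper sampling may bring more of the same. You might abandon the search although another strain would yield simple insertions.

Even two recA⁻ laboratory E. coli can give different products. This has no known mechanism and isn't seen consistently across labs, so we can't promise you a winning strain. Test DH5α, HB101 and a counterselectable non-K-12 strain side by side, using the same four independent donor cultures. Screen 20–30 colonies from each for the marker and both replicons, and send us each class, especially any slightly enlarged IncX1 bearing the marker.

Also transform each class into one plasmid-free host and re-mate into a common recipient and the original. If capture was the rare step, the product should now transfer far more readily.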